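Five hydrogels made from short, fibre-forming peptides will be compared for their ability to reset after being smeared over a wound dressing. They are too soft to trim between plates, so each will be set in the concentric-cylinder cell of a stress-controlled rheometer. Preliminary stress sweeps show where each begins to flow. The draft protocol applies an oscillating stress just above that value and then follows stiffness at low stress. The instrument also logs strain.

We will define breaking by the strain reached, extending it to 700%. A stress just past yielding gives G″ > G′ but deforms each gel differently and may spare much of the network. Healing can then look nearly complete in a gel that smearing would leave badly weakened.

Using strain feedback at 1 Hz, we will measure baseline G′₀ at a common linear amplitude. Three-minute pulses will rise from 100% to 700% in increments of 100%, each followed by 30 minutes of probing. Logged strains will verify every pulse.

Newly set samples will then receive three 10-minute pulses at 100%, 700% or the amplitude that halved recovery, separating amplitude from history. Recovery periods will last 50 minutes, or longer for all if any modulus is still increasing.

The primary outcome is 100 × recovered G′ / G′₀ after 700%, with the 100% result reported alongside. Low values will be rechecked with a roughened cylinder. Support for this upper limit is sparse, so we will examine each full recovery curve.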